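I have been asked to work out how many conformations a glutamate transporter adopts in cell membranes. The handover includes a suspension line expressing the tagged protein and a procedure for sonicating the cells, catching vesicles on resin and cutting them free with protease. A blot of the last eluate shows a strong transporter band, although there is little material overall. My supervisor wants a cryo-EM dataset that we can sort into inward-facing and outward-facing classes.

The usual move with a scarce sample is to concentrate it and freeze it directly, but affinity-only vesicles can give images too noisy to align, let alone sort by conformation. Leftover proteins, protease and fragments are probably responsible, and a spin filter would enrich anything above its cutoff. I need size exclusion. It suits me that vesicles run in the void, because everything small enough to enter the beads will lag behind them.

I will start from about one litre of culture, or 20–25 g of cells, at 4 °C in 50 mM HEPES pH 7.4 with 300 mM KCl. After sonication, I will spin at 12,000g for 15 minutes, filter at 0.8 µm and take the flowthrough from 10 ml of Q-Sepharose. I will bind that to affinity resin with 0.5 mM fluorinated fos-choline-8, below its critical micelle concentration of about 3 mM, then wash extensively and cleave.

Next comes the part I must protect in the schedule. I will reduce the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter, spin at 10,000g for 2 minutes and load a Superose 6 Increase 10/300 equilibrated in elution buffer. I want the void peak, around 8.5–9 ml. If recovery is poor, I will look for very small vesicles in later fractions.

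I will bring the pool to about 30 µl in a 0.5 ml, 100 kDa filter, hold it on ice and make grids straight away. R1.2/1.3 holey carbon grids get a 30-second glow discharge at 15 mA, then 2.5 µl of sample at 4 °C and 100% humidity. I will wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane, screening blot times with and without ultrathin carbon.

These are working settings, and I do not know the losses or the benefit for this transporter. Before classifying anything, I will compare contrast, distribution and 2D averages against reserved pre-column eluate at matched vesicle concentration and similar ice thickness.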